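Silence a gene with the fly driver moody-GAL4, see a defect, and you might announce that surface glia need that gene. But in the early larval brain this driver also reaches many deeper glia, and either population could be responsible.

Or take blood mononuclear cells in sepsis, and select for the granulocyte marker CD66b. Monocytic cells can carry it too, so your supposed neutrophil RNA includes theirs. In both cases, one population gets the credit for everything selected.

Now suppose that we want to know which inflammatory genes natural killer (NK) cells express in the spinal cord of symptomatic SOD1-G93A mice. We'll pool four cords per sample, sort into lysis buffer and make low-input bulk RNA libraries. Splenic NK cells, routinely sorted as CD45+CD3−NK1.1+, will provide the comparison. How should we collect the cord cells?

Copy the spleen rule, and we again trust a selector in unfamiliar company. Our equivalents of the deeper glia and monocytes are microglia and CD45-high F4/80+ myeloid cells, whose transcripts would masquerade as an NK disease programme.

Both can be NK1.1-positive in these cords, and microglia turn up its gene, Klrb1c, so the signal seems real. Even a plentiful gate needn't be lymphoid. Not all laboratories' results agree, so check in a pilot, sorting the myeloid fractions and measuring Klrb1c. For the libraries, decide identity before lysis. Take live CD45-high CX3CR1− F4/80− cells, collect those that are CD3−NK1.1+NKp46+CD49b+, and gate the spleen identically.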